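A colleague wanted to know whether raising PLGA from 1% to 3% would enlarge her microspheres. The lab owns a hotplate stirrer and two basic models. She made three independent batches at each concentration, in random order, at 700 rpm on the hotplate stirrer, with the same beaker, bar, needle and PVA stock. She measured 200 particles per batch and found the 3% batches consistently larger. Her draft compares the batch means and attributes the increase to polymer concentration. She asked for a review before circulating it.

Her reading is sound. A size comparison like this becomes ambiguous when one formulation is made on one stirrer and the other on a different model. Equal rpm settings can then yield diameters about a third apart, and neither consistent repeats nor an estimate from speed scaling excludes that. Here, all six batches were made on the same unit. The other stirrers played no part, so a difference between instruments cannot explain her result.

She can finish the analysis in the ordinary way.

1. Calculate the mean diameter of each batch. This gives three replicates per concentration, because particles from one beaker share a preparation and are not independent tests of the recipe.
2. Plot all six means against concentration, so readers can see the difference alongside the scatter between batches.
3. Take the natural logarithm of each mean and compare the groups with Welch's t-test. There is no stirrer term to fit, since the stirrer never varied.
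4. Subtract the average log diameter at 1% from that at 3%. Exponentiate this difference and its 95% confidence limits to obtain the size ratio and its interval.
5. Look over the images for rough or misshapen particles, to confirm that diameter describes both groups fairly.
6. Report the ratio together with the stirrer model, speed, vessel, bar, needle and PVA concentration.

Her random run order already guards against gradual drift, and the fixed bar and needle remove two other influences on size. The direction is also the expected one, as a more concentrated solution is harder to break up and leaves more polymer in each droplet.

No batches on the basic stirrers are needed for this question. Provided the interval supports the increase, she should circulate the draft with its conclusion that raising the polymer concentration enlarged the microspheres under her conditions.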